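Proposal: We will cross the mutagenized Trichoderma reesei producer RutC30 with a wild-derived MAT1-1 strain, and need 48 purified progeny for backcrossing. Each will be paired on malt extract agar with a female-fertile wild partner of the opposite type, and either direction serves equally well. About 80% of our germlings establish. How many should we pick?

Review: A target is being filled from the surviving offspring of a mutagenized parent. Where some classes survive less well, survivors depart from Mendelian proportions, and a quota for one class can be missed. With a CBS999.97-derived partner, RutC30 gives only about a quarter MAT1-2, possibly because rearrangements kill some spores.

Such a skew may well occur here, but it can spoil the budget only if a particular type is required. Every established isolate counts towards these 48, and its type merely determines its partner. No pilot or allowance for segregation is needed. Divide 48 by 0.8, pick about 60 germlings with your usual margin for handling losses, and type them to assign partners.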